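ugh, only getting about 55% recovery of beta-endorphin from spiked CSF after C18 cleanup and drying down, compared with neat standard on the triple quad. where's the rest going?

Most likely it's on the tube wall after drying, since beta-endorphin is sticky and redissolves poorly. Use low-bind polypropylene, stop evaporation with 20 to 50 µL left, and reconstitute in 20 to 30% acetonitrile with 0.1% formic acid, or as much organic as your peak shape tolerates. Avoid glass vials too.

Some may not be missing at all, because comparing against neat standard counts ion suppression as loss. The other candidate is the cartridge, usually through incomplete elution.

You can separate these in one afternoon. Spike the same amount into CSF before extraction, into blank CSF eluate before drying, and into blank extract after reconstitution. Run triplicates alongside neat standard and unspiked CSF. A low final spike against neat means suppression, a drop between the last two spikes means drying loss, and a further drop in the first means extraction or earlier adsorption.

For suppression, add a 5% acetonitrile wash or flatten the gradient around the peak. For cartridge loss, acidify before loading and elute twice with 60 to 70% acetonitrile containing 0.1% TFA, ideally from wide-pore sorbent. If that fails, mixed-mode cation exchange in a microelution plate lets you dilute and inject without drying.

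A consistent 55% is usable if you have enough sensitivity, especially with isotope-labelled beta-endorphin added at the start.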